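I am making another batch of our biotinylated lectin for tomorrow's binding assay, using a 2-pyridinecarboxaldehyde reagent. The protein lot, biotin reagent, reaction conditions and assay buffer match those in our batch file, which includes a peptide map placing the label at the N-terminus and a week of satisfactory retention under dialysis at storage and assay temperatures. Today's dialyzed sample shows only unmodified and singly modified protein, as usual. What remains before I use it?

Only your routine yield check remains. Divide the singly modified intensity by the summed intensity of all forms, including unmodified lectin, and compare it with your normal acceptance limit.

Screening matters when a protein–reagent pairing is new, because a lone label could be misplaced or could detach before use. Your file already establishes site and lifetime for this exact pairing, with its real payload, and today's spectrum suggests no change. If the yield passes, run the assay tomorrow. Revisit the choice if the protein, reagent, payload or working conditions change.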